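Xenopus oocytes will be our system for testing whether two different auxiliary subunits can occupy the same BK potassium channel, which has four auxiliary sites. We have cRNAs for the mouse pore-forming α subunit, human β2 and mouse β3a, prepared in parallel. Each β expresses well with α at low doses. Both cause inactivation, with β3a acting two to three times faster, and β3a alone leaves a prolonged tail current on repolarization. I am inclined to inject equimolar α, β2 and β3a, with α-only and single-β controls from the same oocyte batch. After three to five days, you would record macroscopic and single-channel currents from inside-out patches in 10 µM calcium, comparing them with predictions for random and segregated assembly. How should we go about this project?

A channel carrying both subunits should reveal itself by sometimes inactivating through β2 and sometimes through β3a, with the prolonged tail telling us which happened. That depends on both being present in useful proportions.

Partial occupancy could blur the kinetics. Each β supplies its own inactivation domain, so two β3a subunits could inactivate a channel about as fast as four β2 subunits. An intermediate rate therefore cannot prove mixing, but empty sites cannot give a channel a second kind of inactivation, so our single-channel recordings cover this. Oocyte variability and the different species of origin are also unlikely to mislead us, since the controls share a batch and both β subunits work with mouse α.

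Competition is harder to dismiss. In a single-β control, even a subunit that assembles inefficiently can fill the sites because it has no rival. With both present, differences in translation, stability or affinity for α decide the shares, so good expression alone does not mean that equal cRNA gives equal incorporation. With equal shares and four filled sites, random assembly makes seven channels in eight mixed. If one subunit takes 95% of the sites, then 0.95 to the fourth power, or about 81%, contain only that subunit. A handful of single-channel patches could easily miss the mixed ones, and the random and segregated predictions would both resemble the dominant subunit's control. We cannot tell beforehand which would win.

We should therefore begin with a ratio titration, because I think unequal incorporation is a substantial risk, though not a certainty. Holding α and total β constant, we can try β2 to β3a ratios from about 1:10 to 10:1, going wider if needed, and choose one where macroscopic tails show both components clearly. At that ratio, we record many sweeps from each single channel, looking for both signatures, and base the model predictions on the measured contributions, allowing for β3a's faster inactivation, instead of the injected amounts.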